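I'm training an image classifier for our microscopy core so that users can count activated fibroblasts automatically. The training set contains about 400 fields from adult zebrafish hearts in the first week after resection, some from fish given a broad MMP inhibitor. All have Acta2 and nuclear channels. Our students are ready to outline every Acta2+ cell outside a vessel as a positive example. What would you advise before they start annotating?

Build your positive examples from new images showing postnb or fn1a/b induction in col1a2 reporter cells, excluding fli1a+ endothelium. In resected zebrafish hearts, fibroblasts activate without a detectable acta2 increase, while the surplus Acta2+ cells under broad MMP inhibition are reporter-negative. Your classifier would learn to overlook activated fibroblasts and count something else. Name the existing class "interstitial Acta2+, identity undetermined", because even "myofibroblast-like" would mislead users. Support comes from just one reporter and inhibitor, so co-stain some sections and divide double-positive cells by all nonvascular Acta2+ cells, expecting nearly zero.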